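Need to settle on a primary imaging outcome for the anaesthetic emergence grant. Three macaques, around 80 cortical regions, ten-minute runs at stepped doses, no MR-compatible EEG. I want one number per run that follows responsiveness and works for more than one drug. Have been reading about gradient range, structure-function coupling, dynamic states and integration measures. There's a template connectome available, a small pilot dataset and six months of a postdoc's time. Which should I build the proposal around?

I'd build it around structure-function coupling: one correlation per run between functional connectivity and the template's log-transformed weights, across connected pairs. Macaque connectivity becomes more anatomy-like under propofol, sevoflurane and ketamine, and the analysis fits comfortably into six months.

Make integration secondary. Gradient range can miss anaesthetic effects at default settings with 80 regions, so if you include it, prespecify a cosine kernel and checks keeping 50% and 90% of edges. Dynamic state occupancy is noisy over ten minutes, though better if transitions are your question.

Much of the evidence for coupling comes from dynamic analyses of steady anaesthesia, so use the pilot to check that static coupling is repeatable and follows responsiveness in each animal, allowing for dose and motion. If it fails, try integration before freezing the pipeline. Without EEG, score responsiveness immediately before and after every run, and present the three animals as individual replications.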